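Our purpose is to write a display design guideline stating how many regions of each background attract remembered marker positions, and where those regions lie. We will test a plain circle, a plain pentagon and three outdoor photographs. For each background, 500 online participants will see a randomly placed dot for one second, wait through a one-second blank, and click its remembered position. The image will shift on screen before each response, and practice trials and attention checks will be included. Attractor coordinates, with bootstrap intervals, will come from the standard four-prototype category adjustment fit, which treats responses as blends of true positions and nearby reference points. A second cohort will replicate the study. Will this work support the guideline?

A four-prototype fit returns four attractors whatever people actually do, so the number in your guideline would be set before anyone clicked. Even for the circle, four fitted points could each summarize several neighboring regions. A pentagon has five corners, and photographs have many landmarks, so merged or misplaced attractors are a real possibility. Bootstrapping and replication would repeat the same constraint.

Could you simply map the errors without that model? Five hundred dots amount to only five per cell on a ten-by-ten grid, each mixing bias with memory noise and clicking error. Smoothing enough to steady such a map could erase the distinctions you want to count. You need a stronger signal. If each response becomes another person's target, shared pulls act repeatedly while independent errors have no consistent direction, so positions should gather where memory draws them.

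The present study will not support the guideline, and I am certain it cannot establish the count. Run about 500 such chains per background from random starts, for roughly 20 steps or until the distribution settles, and map their final density. Retain only peaks that survive different smoothing widths and independent chains, and state that they apply to one-second viewing.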